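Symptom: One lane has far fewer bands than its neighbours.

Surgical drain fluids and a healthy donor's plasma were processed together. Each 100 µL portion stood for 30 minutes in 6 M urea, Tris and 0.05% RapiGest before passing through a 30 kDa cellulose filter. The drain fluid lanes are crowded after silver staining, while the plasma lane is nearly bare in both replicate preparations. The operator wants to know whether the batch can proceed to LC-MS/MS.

Marking the plasma as a failed extraction would discard a sound comparator. Faint lanes do warrant another extraction when samples have been filtered with urea as the only extractant, since recovery is poor without a surfactant or acid. This batch already contained RapiGest before the spin, and the crowded drain fluid lanes show that preparation and staining worked. Healthy plasma normally yields severalfold fewer peptides than wound fluid.

Action: Accept the gel and continue with the existing filtrates. Add 5 µL of 10% formic acid to 80 µL of each, clean them up on StageTips, and inject them undigested. Set the search to nonspecific cleavage with a 1% false discovery rate, permitting deamidation and methionine oxidation.

Expect a shorter list from the plasma, and report it as the less peptide-rich sample under these conditions. Carry both preparations forward and inject each more than once, as you ordinarily would, because a peptide missed in a single run may still be present.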